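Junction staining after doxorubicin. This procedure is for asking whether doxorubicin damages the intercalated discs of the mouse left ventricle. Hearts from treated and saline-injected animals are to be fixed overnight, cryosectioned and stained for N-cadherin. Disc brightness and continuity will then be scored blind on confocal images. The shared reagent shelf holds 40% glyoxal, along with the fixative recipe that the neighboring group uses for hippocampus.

A recipe written for brain often contains acetic acid. In mouse heart fixed overnight, 0.8% acid in 3% glyoxal lowers N-cadherin signal-to-noise severalfold with at least one antibody, to roughly what overnight paraformaldehyde gives. Faint control discs leave little room to detect damage.

1. Mix 7.5 mL of 40% glyoxal with 92.5 mL of PBS, and add no acid. This choice matters most, because it preserves glyoxal's advantage for this stain.
2. Omit ethanol too. Its cost is smaller, about 10–30% of signal-to-noise when it is included at 20%.
3. Perfuse each heart and fix it overnight at 4 °C. Treat both groups alike so that handling cannot masquerade as injury.
4. Cryoprotect overnight in 15% sucrose and overnight again in 30% to limit freezing damage, then section.
5. Permeabilize for one hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20, which is one workable way to let antibodies in.
6. Stain the groups together and keep imaging settings fixed so that brightness is comparable.

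Use this acid-free fixative for every animal in the doxorubicin series.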